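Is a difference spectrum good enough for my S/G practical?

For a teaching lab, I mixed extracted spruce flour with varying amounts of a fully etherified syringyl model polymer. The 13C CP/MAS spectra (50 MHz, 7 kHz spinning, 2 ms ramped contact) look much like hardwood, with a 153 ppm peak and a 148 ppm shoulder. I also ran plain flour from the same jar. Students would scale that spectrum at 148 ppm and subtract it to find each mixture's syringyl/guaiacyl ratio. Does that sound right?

Yes, subtraction suits these samples. It goes wrong with real hardwood, whose guaiacyl lignin apparently does not match softwood's shoulder at 153 ppm. Removing that shoulder probably removes syringyl signal too, and ratios come out near half size. For hardwood, you would fit fixed-shape peaks at 153, 148.5 and 146.5 ppm, changing only their amplitudes.

All your guaiacyl, however, comes from the very flour you use as the reference. Its shoulder really is present in every mixture and ought to be removed.

Have students process the spectra identically, match the plain flour at 148 ppm, and subtract. They should integrate the leftover 153 ppm peak and divide by the scaled flour's whole guaiacyl carbon 3 and 4 band, shoulder included. Each area represents two carbons per unit, so that gives S/G directly.

Success with solid-state ratios varies from lab to lab, so try it yourself first. The cellulose signal near 89 ppm should largely cancel, and S/G should rise in proportion to the weighed polymer-to-flour ratio.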